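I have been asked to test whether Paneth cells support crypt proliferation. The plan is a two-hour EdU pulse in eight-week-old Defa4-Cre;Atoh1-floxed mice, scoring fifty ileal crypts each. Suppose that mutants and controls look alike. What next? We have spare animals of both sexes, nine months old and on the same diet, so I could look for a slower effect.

That would carry a one-marker definition of my target into a new stage of life. Away from where they were vetted, markers can catch additional populations, and the named cell inherits their deeds. Immunologists meet this when a lineage reporter used to count innate lymphoid cells also lights up T cells, swelling the count.

My marker is the driver, and the bystanders are all the lineages that need Atoh1. If an effect emerged only at nine months, I might announce a delayed Paneth requirement when other cells had gone missing.

Indeed, older mice of this cross lose secretory cells broadly in the small intestine, though not the colon. Accumulating mutant crypts might explain it, but that is untested, and the sparse evidence involves excess TNF.

So I must validate at nine months before using them, counting lysozyme, MUC2 and chromogranin A cells per crypt-villus unit against age-matched controls. For the Paneth question itself, I will next try Cre-activated diphtheria toxin A ablation, which should leave no mutant clones, and check it with the same stains.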